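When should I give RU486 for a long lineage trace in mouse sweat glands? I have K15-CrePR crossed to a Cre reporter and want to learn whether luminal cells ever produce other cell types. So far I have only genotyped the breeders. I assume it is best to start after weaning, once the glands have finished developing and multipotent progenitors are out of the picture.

Start earlier, and reach the age you want by waiting longer afterward. In mature glands, K15-CrePR also marks myoepithelial cells, even with a two-day pulse. They survive for months and can pass for luminal offspring.

Pilot a pup dose and give it daily on postnatal days 5 through 9. On day 22, stain some paws for K8 and smooth muscle actin. From confocal stacks, divide labeled myoepithelial cells by all labeled coil cells for each mouse. Continue if that fraction is near zero and luminal labeling is well above vehicle background. If not, lower the dose within that window or validate a different luminal driver.

Age the induced littermates without more drug, alongside separately housed vehicle litters. Score coil, duct and epidermis individually, and consider a fate change only if baseline contamination and leak cannot account for it.

Not every lab sees the same selectivity. Check it by adding an adult-induced pilot group with your own reporter, in which both layers should be marked.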